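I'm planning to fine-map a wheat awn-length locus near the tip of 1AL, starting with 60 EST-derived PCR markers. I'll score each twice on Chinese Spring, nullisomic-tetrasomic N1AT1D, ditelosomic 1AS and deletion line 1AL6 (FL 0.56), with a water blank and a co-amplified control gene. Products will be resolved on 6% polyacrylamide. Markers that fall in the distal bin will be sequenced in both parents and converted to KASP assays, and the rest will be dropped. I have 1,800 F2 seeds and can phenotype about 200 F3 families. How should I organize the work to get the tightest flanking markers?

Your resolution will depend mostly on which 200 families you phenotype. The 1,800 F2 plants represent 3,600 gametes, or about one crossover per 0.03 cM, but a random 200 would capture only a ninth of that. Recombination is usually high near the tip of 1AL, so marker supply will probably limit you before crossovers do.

With markers scarce, it matters what evidence justifies throwing one away. Here it is a band in a single deletion line, and scoring twice would simply repeat any peculiarity of that stock. Nothing in your plan would tell you so, but limited experimental evidence indicates that 1AL6 still carries some sequences from the distal part of the arm. A missing band supports a distal position, while a retained band leaves the position open.

I would assign bins with 1AL3 (FL 0.61) and run 1AL1 (FL 0.17) beside it to check that the losses nest. A marker absent from both but present in 1AL6 exposes the inconsistency and belongs on your distal list. Until those lines are scored, discard nothing for amplifying in 1AL6.

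Convert the distal markers to KASP and bracket the locus using about 50 F3 families. Then genotype the remaining F2 plants with that pair and phenotype up to 150 recombinant families. The nearest crossovers on each side define your flanks.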